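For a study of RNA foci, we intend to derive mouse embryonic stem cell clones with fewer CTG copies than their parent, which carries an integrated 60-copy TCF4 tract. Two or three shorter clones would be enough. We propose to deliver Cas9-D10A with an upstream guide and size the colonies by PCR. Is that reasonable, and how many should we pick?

Repair next to a repeat leaves each clone longer, shorter or unchanged. A treatment should be judged only by how often it gives the class that is wanted.

For the longer class, a nickase would be the wrong tool. In these cells it gives no detectable gains at 60-copy TCF4 or 400-copy FXN, whereas a wild-type Cas9 cut expands both. Our goal, though, is fewer copies, and an upstream nick contracts this TCF4 tract in a few percent of clones. The lack of expansions costs us nothing.

With a contraction fraction c, picking n colonies gives nc shorter clones on average. Assuming c = 0.03, two plates totaling 192 colonies would give about six. Each lost copy removes 3 bp, so a loss of ten shifts the product 30 bp below the parental band. Sequencing will distinguish true contractions from flanking deletions.

Rates differ from one lab to another, so we will check c on the first plate and adjust the number picked. We will use D10A with the upstream guide as proposed.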